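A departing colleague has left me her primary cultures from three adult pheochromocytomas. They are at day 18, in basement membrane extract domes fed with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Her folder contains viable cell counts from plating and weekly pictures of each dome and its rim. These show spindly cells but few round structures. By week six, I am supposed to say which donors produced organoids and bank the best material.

I should scan every well from wall to wall before I next change the medium. By now, cells may have crawled out and founded organoids well beyond the rim, so her pictures could make a productive donor look barren. The spindly cells will probably form a web and contract into one dense mass around week four. I could easily bank that as my best organoid, although its role is unknown.

Each week I will tile at 4× through the floor and dome, tallying outside organoids, inside organoid-like structures and dense clusters separately with one size cutoff. Her earliest pictures will help exclude plated aggregates. Only organoids go into my yield per viable cell plated.

When feeding, I will pipette slowly from a bare patch and examine the spent medium. When banking, I will save the medium and floor rinse first, bottle the clusters separately, and rescan for leftovers.

Week six is too early to declare failure, since first passage can take nine weeks. The evidence is slim and freezing recovery is unproven, so I will trust my scans and test-thaw a vial.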